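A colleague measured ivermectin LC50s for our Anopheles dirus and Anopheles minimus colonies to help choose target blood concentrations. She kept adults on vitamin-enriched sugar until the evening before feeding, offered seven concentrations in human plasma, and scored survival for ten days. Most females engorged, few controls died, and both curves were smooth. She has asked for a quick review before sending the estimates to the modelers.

These estimates should not be used as whole-blood values. Ivermectin in plasma is less lethal to An. dirus and more lethal to An. minimus, so her first LC50 is probably too high and her second too low. No shared multiplier can repair both. Good engorgement and healthy controls offer no reassurance, since the difference emerges only with drug present.

The diet probably adds to the An. dirus error. Vitamins continued up to fasting can raise its LC50 by roughly two thirds, although An. minimus seems unaffected.

She should repeat the assay in fresh whole blood. New adults should receive 5% multivitamin syrup with 5% sucrose for just 48 hours, followed by 10% sucrose. At 5–7 days old, they should feed after 16–20 hours on water, then return to 10% sucrose for scoring. This appears to preserve good control survival while avoiding most of the inflation. Because support is limited to one syrup and one colony per species, she should run sucrose-only siblings alongside and compare background deaths and LC50s.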